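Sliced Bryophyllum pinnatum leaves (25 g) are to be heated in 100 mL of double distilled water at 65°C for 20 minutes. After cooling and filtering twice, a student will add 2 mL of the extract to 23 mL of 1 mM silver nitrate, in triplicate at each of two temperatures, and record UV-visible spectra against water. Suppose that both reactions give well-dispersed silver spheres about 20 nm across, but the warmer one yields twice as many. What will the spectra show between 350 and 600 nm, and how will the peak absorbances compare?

Small silver spheres absorb strongly when light drives their conduction electrons into collective oscillation, called surface plasmon resonance. For well-dispersed 20 nm particles in water, this gives one band near 400 nm, usually shifted slightly to longer wavelengths by a coating of plant compounds. Its position and shape depend on particle size, shape and surroundings. These are essentially the same in both reactions, so the bands should match in position and width.

The height follows the Beer-Lambert law. Twice as many identical particles in the same volume give twice the absorbance. The water blank leaves in some absorbance from the extract, mainly towards 350 nm, but the extract has been diluted 12.5-fold and should contribute little beside a well-developed silver band.

That band can be very intense. The mixture contains 0.92 mM silver, which would give an absorbance of roughly 10 to 15 in a 1 cm cell if fully reduced. The student should therefore dilute both samples by the same factor, as needed, to bring the peaks below about 1.

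Both spectra will show a single peak at roughly 400 to 420 nm, falling to low absorbance by 600 nm, with no second band from aggregates. Measured within the instrument's linear range, the warmer reaction's peak will be about twice as high as the cooler one's, at essentially the same wavelength.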